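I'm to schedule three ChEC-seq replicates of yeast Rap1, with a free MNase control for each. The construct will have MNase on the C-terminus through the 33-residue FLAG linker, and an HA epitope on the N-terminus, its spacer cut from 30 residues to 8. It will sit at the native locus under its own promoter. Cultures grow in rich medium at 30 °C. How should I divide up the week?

Spurious binding from overexpression is the usual fear, but we're keeping the native locus and promoter.

The trimmed spacer makes me pause. A tool tethered to a point far from its target may stop working when the tether shrinks. That is probably why C-terminal Rap1–MNase gives no detectable cleavage with an 8-residue linker, and three replicates of nothing would waste the week.

For that to happen, though, the missing residues must come from between the DNA-binding domain and the nuclease. Mine come from the opposite end, and hold only an epitope. MNase keeps its whole linker.

So I'll use the ordinary schedule. First comes the routine calcium gel, looking for a smear by about 2.5 minutes, then a 10–60 second time course. After that I'll run three independent cultures with their controls at the best time, probably 30–40 seconds, and prepare the libraries together.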